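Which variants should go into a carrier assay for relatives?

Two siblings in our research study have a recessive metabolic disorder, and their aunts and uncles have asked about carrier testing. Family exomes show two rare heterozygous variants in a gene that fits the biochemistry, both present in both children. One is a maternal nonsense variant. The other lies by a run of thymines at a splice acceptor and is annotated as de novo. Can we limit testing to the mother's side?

The same supposedly new variant occurs in two children, beside a homopolymer. That suggests a missed parental call, so excluding the father's relatives could overlook carriers. Inspect both parents' reads there, whatever their genotype scores, and confirm by Sanger sequencing, since an artifact or mosaicism is also possible. Before fixing the assay's targets, list all genes with two rare heterozygous variants shared by the siblings, using parental calls only afterward for ranking and phase. If this pair holds up, including its splice effect, and the father is a carrier, offer testing to both sides.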